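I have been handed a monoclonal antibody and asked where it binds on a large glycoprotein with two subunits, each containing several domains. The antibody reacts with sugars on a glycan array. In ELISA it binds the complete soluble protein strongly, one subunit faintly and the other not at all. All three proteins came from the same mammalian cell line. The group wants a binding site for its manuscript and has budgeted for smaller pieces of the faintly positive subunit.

Data like these arise when someone expresses pieces of a protein and measures each as a stand-in for the whole. Yet a subunit can be blank while a domain inside it binds strongly, even from the same host. New boundaries might alter exposure or glycan processing. Neither explanation is established, and the pattern is known from few antibodies, but following only the faint signal could lose me the answer.

1. Above all, I will test every domain, including those from the blank subunit, beside both subunits and the complete protein. I will buy stock domains before ordering custom ones.

2. I want two control antibodies per domain, since each vouches only for its own epitope. My antibody stays in its native isotype, because switching can weaken binding.

3. I will compare untreated, mock-incubated, PNGase F-digested and denatured, reduced antigen. Binding that survives unfolding but drops with digestion implicates glycans. Leftover signal could mean incomplete digestion.

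4. I will test antigen from GnTI-deficient cells, after verifying its lower mass. Weaker binding than on ordinary antigen indicates a need for processed glycans, whatever the array suggested.

5. In the positive domain, I will remove every N-linked site individually, complex-type sites included. After titration, I will divide each mutant's area under the curve by the wild-type area. Low ratios mark candidate contacts, while high ones may reflect lost shielding. Site-specific mass spectrometry should show the expected glycan class.

6. I will repeat candidate knockouts, singly and together, in the complete soluble protein, and also delete the region. Unchanged binding would mean the fragment result may be incidental or other sites may compensate.

Until that confirmation, I can claim only binding to an isolated domain and a probable glycan contact. If no fragment binds convincingly, I will map directly in the assembled protein.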